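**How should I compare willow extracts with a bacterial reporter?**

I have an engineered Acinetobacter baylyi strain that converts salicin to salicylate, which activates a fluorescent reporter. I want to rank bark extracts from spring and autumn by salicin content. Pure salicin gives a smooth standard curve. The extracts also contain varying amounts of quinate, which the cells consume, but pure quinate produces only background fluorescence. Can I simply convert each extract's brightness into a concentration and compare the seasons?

You first need to know whether quinate changes the response to salicin. Your signal depends on uptake, conversion and the condition of the cells, and a second nutrient can influence these without ever becoming salicylate. A seasonal change in quinate could then pass for a change in salicin.

Corynebacterium glutamicum ΔcatB illustrates the risk. Its muconate sensor ignores quinate alone, but responds more strongly to benzoate when roughly 0.1 mM quinate is present. The boost depends on QsuB, which channels quinate carbon toward protocatechuate, and is lost when the gene is deleted. This is known only from fluorescence for that pairing in rich medium, so your strain might show no effect or the reverse. Here is how to find out.

1. Titrate salicin and quinate in your working strain and medium. Choose a salicin dose well short of the plateau, and check growth throughout.
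2. Split several independent cultures four ways, giving them nothing, salicin, quinate, or both. The last treatment matters most, because it is the one your present controls lack. Use a cytometer if possible, so that extra cells are not mistaken for brighter cells.
3. From the means, obtain E = (F_both − F_quinate)/(F_salicin − F_nothing). A value of 1 indicates independence, whereas 2 would mean a doubled response. Judge any departure against the variation between cultures.
4. Reduce quinate in steps through the range found in your diluted extracts. Do not assume that traces are harmless.
5. If your strain carries any second reporter, repeat the comparison without it.
6. If an interaction persists, delete the enzyme connecting quinate to aromatic breakdown, and rerun all four treatments. Make fresh standard curves for every sensor in that mutant.
7. Measure salicin by HPLC in some extracts from each season.

If the mixtures behave independently and HPLC agrees with the reporter, go ahead with your ranking. Otherwise, rely on chromatography until the strain passes those checks.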